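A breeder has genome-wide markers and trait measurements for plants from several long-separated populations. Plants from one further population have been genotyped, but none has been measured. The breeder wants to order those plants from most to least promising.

Such data arise as allele frequencies diverge, so the same allele effects a generate differences within and between populations. With centered markers X, genetic values are u = Xa. Independent, equal-variance effects give genomic BLUP: y = μ + u + e, with Var(u) ∝ XX′.

Fixed population effects absorb between-population information about a, usually worsening rankings within new populations. Unshrunk principal component slopes occasionally extrapolate disastrously. Therefore fix only μ and rank on predicted u.

Evidence is mixed, so compare models by omitting whole populations and scoring within each. Random folds hide the damage.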